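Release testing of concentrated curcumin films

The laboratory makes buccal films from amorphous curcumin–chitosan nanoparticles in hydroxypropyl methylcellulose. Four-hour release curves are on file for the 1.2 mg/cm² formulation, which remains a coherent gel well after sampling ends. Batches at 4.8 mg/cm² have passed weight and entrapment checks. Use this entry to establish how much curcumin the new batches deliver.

A quick square-root estimate predicts twice the released mass, yet the real amount may fall below half the original. Drug probably precipitates because the particles dissolve faster than the gel lets it out.

1. Test the new loading beside the old, since good entrapment does not guarantee release. Include low standards and dilute minimally, because only a few percent may emerge.

2. Plot percentage and mg/cm² against time. An early plateau or reduced mass points to trapping.

3. Compare dose per medium volume with measured solubility to exclude a saturated bath.

4. Time complete disintegration in simulated saliva, giving a baseline for replacements. No cutoff is established.

5. If release collapses, switch first to a faster-disintegrating matrix such as hydroxypropyl starch, which can free most of the payload. Changing plasticizer or adding a little alginate or polyvinyl alcohol is unlikely to rescue it.

6. Recheck release, content uniformity and storage crystallinity, because the replacement can bring its own faults.

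7. Test intermediate loadings and examine spent films by assay and X-ray diffraction, because the evidence is narrow and precipitation remains unconfirmed.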